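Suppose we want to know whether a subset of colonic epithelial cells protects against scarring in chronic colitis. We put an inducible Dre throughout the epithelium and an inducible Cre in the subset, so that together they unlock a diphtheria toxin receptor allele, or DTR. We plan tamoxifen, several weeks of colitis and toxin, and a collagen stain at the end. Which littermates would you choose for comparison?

Most people choose Cre plus DTR, which misses any damage tied to the broad driver. In CCl4-injured liver, Alb-Dre plus DTR mice show very mild extra fibrosis after four weeks of tamoxifen and toxin, even without Cre. The remaining stop cassette may leak. To learn whether colon follows suit, run Dre plus DTR mice through your whole schedule with toxin or vehicle, beside toxin-treated Dre-negative mice, and score blind by region. For our comparator, we pick the littermates most likely to share any background: Dre plus DTR, given colitis, tamoxifen and toxin.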